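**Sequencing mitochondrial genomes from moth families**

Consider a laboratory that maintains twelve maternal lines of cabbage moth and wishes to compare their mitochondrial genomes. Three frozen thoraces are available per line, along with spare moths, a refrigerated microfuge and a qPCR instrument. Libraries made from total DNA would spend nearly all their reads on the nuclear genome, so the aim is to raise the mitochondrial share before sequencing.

Classical fractionation treats whatever sediments next after a 1,000 × g spin as mitochondria. Moth thorax departs from this rule because abundant nuclear DNA remains in suspension. A pellet taken at 6,000 × g consequently has a mitochondrial-to-nuclear ratio no higher than the starting tissue's, and perhaps severalfold lower, although that depletion is uncertain.

Disrupt the thoraces with a Dounce in 1 mL of chilled buffer (0.32 M sucrose, 1 mM EDTA, 10 mM Tris-HCl, pH 7.8), and set aside an aliquot. Perform three 10-minute spins at 4 °C, carrying the supernatant forward each time. The first, at 1,000 × g, clears debris. The second, at 6,000 × g, removes nuclear material. **The third, at 13,000 × g, provides the pellet to sequence.**

As these forces rest on a single species, use spare moths to vary the second from 2,000 to 8,000 × g. Too little force leaves nuclear DNA behind, while too much sacrifices mitochondria. Assay both later pellets and the aliquot by mitochondrial and single-copy nuclear qPCR, selecting the highest final ratio compatible with library yield.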